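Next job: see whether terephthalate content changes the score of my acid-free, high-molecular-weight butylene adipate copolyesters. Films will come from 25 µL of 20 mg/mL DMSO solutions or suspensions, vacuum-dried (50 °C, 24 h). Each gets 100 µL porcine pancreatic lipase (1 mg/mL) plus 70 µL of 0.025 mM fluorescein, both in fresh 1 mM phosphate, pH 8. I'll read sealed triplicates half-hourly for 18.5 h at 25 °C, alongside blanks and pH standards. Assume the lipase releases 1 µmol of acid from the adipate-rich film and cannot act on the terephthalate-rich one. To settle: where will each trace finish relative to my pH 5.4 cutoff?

The endpoints depend on how the acid compares with your buffer. Each well holds 170 µL of 1 mM phosphate, or 0.17 µmol, which absorbs about 0.15 µmol of protons between pH 8 and 5.4. Fluorescein adds almost nothing, and 0.1 mg of lipase preparation probably adds a few hundredths of a micromole. Your 1 µmol of acid is therefore roughly five times what is needed to reach the cutoff. With about 6 mM carboxylic acid, a pKa around 4.5 and roughly a fifth of it neutralised, the pH should settle near 4.

Spontaneous hydrolysis could in principle acidify the resistant film's well too. However, a 0.5 mg film contains roughly 5 µmol of ester bonds, so about 3 to 4% would have to break to reach the cutoff. That is far beyond what a solid, acid-free, high-molecular-weight polyester should do in 18.5 hours at 25 °C and pH 8.

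Such a weak buffer can also drift through carbon dioxide uptake or reactions in the crude enzyme preparation. With fresh buffer and sealed wells, I would expect a few tenths of a pH unit. Reaching 5.4 would mean exhausting nearly all the phosphate's capacity, and an enzyme-only blank will show the actual drift.

The adipate-rich trace should finish clearly below your cutoff, at roughly pH 4. Fluorescein will be near the bottom of its useful range there, so report it as below 5.4 unless your standards resolve lower values. The terephthalate-rich trace should finish well above the cutoff, tracking the blanks at roughly pH 7.5 to 8.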